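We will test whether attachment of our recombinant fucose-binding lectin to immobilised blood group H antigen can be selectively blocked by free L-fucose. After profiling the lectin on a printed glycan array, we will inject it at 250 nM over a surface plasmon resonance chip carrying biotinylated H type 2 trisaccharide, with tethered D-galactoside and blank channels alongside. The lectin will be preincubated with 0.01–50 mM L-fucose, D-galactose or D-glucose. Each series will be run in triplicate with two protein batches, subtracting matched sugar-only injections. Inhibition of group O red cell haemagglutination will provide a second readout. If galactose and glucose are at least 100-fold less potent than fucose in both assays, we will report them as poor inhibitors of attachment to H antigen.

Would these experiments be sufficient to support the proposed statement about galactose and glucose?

The proposed statement is narrow, comparing three free sugars as inhibitors of attachment to one antigen, and the competition design measures this directly. The main question is whether galactose or glucose could inhibit well and still appear inactive.

Sugar at 50 mM raises the refractive index enough to produce a substantial SPR response, which could conceal a fall in bound lectin. The matched sugar-only injections and blank channel remove that contribution. Lectin sticking to the chip matrix or biotin capture protein would also give a response that galactose and glucose could not block. However, such binding should appear on the reference surfaces and resist fucose too, so it is unlikely to create the selective pattern the authors require.

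A multivalent lectin may grip a dense H surface tightly enough to make any monosaccharide look weak. That would affect the absolute inhibitory concentrations, but all three sugars face the same surface and lectin concentration, and the conclusion rests on their ratio. Trace fucose in the other sugars would make them look more potent, working against the claim.

Haemagglutination depends on lectin bridging cells, so it shares neither the optical artefacts nor the artificial linker of the chip. Added sugar could shrink the cells and alter settling, but equal concentrations impose similar initial osmotic loads, and any differences in uptake would not explain a matching result by SPR. Agreement would therefore be persuasive, particularly across two protein batches.

The concentration range does set a limit. If galactose and glucose fail to reach half inhibition at 50 mM, a 100-fold difference is demonstrable only when fucose reaches it at about 0.5 mM or below, and the ratio will be a lower bound. Weaker fucose inhibition would leave the authors' criterion unmet, so this limit should not lead them into a false claim.

I am confident that these experiments, if they meet the stated criterion, are sufficient to describe galactose and glucose as poor inhibitors of attachment to H antigen. The work should proceed as proposed.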